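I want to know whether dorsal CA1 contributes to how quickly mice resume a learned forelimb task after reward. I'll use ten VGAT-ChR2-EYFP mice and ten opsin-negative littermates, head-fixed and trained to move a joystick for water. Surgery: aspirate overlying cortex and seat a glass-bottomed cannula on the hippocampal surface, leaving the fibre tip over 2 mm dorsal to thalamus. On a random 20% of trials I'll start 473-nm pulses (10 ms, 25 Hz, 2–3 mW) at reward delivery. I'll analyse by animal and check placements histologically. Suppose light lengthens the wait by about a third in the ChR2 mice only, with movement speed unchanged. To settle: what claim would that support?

Let's follow the light from the fibre to the measured wait. We start with 2–3 mW at a 25% duty cycle, so we average under 1 mW. Some is reflected at the glass, some becomes a little heat, and some may escape to the eyes. The opsin-negative littermates get all of that too, so their unchanged wait rules out light alone as the cause.

The rest enters CA1, and we should ask whether enough continues to the thalamus, where ChR2-bearing inhibitory terminals could suppress activity and delay initiation. The littermates cannot control for that. However, the beam spreads over more than 2 mm, and blue light is strongly scattered and absorbed within a few hundred micrometres of tissue. Even allowing for part of that path being inside the cannula, it must cross the whole hippocampus. As a rough estimate, a percent or less of the tip irradiance remains, which is unlikely to silence enough thalamus to lengthen the wait by a third. The overlying cortex is gone, so the main effect falls on CA1, perhaps with some involvement of the dentate gyrus beneath.

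There the light becomes interneuron spikes, which suppress pyramidal output, and finally we get a time to the next movement. Could that time reflect motor impairment? A deficit large enough to explain it would probably also slow the joystick, and speed is unchanged. Random interleaving also keeps satiety and fatigue equal between trial types.

With placements confirmed, we can claim that driving local inhibition in dorsal hippocampus, centred on CA1, after reward delays resumption of the task by about a third without slowing execution. That supports a causal contribution of dorsal CA1 to how quickly mice resume, while leaving open what CA1 computes during the wait.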